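A fixative can rearrange material in the course of immobilising it. Isolated nerve terminals suspended in formaldehyde gather into clumps, probably because its reversible reactions keep linking them even after quenching. They then look too large, and unrelated particles can pass for synapses. As with any preparation artefact, an untreated sample shows what the chemistry has contributed.

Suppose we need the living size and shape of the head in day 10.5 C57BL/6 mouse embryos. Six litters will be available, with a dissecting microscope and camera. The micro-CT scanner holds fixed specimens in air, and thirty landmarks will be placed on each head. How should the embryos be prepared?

Again a preserved object must stand for a living one, so any displacement during processing will be read as anatomy. The head replaces the suspension, and a freshly dissected embryo supplies the untreated sample. Heads, however, contract, so normal growth would be understated, and the remedy must be specific to them.

Formaldehyde followed by 3.5 hours in Bouin's solution can reduce linear size by 26–27%, exceeding the conventional 10–20%. A measured centroid size of 2.94 mm then implies 2.94/0.735, or about 4.0 mm. Merely adding 26.5% gives only 3.7 mm.

Formaldehyde–glutaraldehyde mixtures lose about 2–8%, although 1% glutaraldehyde, the best for size, can leave heads badly distorted after scanning in air. Begin with overnight 4% formaldehyde and 5% glutaraldehyde, then an hour in iodinated contrast agent. Because findings vary among laboratories, photograph pilot embryos submerged when fresh, after fixation and after scanning. Calculate the fraction of size retained, and separately superimpose each embryo's landmarks to test its shape.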